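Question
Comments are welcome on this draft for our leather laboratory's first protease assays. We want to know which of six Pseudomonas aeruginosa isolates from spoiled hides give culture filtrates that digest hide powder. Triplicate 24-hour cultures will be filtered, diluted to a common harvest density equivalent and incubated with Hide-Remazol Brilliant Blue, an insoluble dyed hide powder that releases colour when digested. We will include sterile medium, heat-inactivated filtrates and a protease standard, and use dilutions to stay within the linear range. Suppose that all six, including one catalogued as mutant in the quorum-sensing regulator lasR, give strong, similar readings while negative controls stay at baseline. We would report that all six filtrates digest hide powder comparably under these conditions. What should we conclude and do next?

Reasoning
The lasR mutant is what catches my eye, because I know LasR promotes production of elastase and other secreted proteases, and I might have expected a weak filtrate. Does its strong reading mean the assay is misleading me?

Saturation could make unequal filtrates look alike, but the readings come from dilutions within the linear range. Pseudomonas pigments, especially blue pyocyanin, could add absorbance, but they should largely survive heating, and the heat-inactivated filtrates stay at baseline. Dye leaching into the medium is excluded by the sterile control. Unequal growth is addressed by adjusting to harvest density, and triplicate cultures make one stray flask an unlikely explanation. Heat-sensitive release of dye from hide powder is most simply read as proteolysis.

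Is the biology actually contradictory, then? I do not think so. From what I know of this organism, losing LasR often delays protease production without abolishing it, because the Rhl system can take over in stationary phase, and a 24-hour culture allows time for that. Some lasR alleles also retain function, and hide powder is attacked by several proteases, so similar totals need not reflect identical enzyme mixtures.

The catalogue entry could be wrong, but would resolving that change the report? The question is which filtrates digest hide powder, and the proposed sentence says nothing about genotype, regulation or which enzyme is responsible. Sequencing lasR or running an elastase assay would leave it standing whatever they showed. Nor does the sentence claim that these isolates caused the spoilage or would damage intact hides equally, since it is already confined to this substrate and these conditions.

None of my objections survives the design as written. I am very confident that all six filtrates are active, and comfortable calling them comparable within the variation among the triplicates. I would run the assays as drafted and, given those results, report that all six filtrates digest hide powder comparably under these conditions, showing the replicate values and controls. No further experiment is needed before writing it up.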